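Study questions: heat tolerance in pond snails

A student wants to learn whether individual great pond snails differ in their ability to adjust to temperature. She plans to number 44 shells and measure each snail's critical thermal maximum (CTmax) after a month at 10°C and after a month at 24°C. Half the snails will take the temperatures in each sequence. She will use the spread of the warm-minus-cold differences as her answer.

**1. Pooling both sequences is customary, but can exaggerate individual differences. How?**

A shift at only one temperature does not cancel. Mummichogs acclimated and tested warm first have a CTmax about 1°C above cold-first fish after a month of cold, with no detectable difference when warm. Their responses look smaller through scheduling alone. I suspect that they are still adjusting to the cold.

**2. How can she tell whether snails are affected too?**

She should keep about 15 at 10°C while 15 matched snails receive the warm month, a CTmax trial and the cold month. She then tests both groups cold on the same days and calculates a confidence interval for the difference. Similar warm readings cannot answer this question.

**3. What should she do if that interval includes a gap large enough to matter?**

She should change the schedule, even if the interval also includes zero. A shared sequence stands a fair chance of helping, so she should test every snail after about eight weeks cold and again after four weeks warm, keeping constant-temperature controls.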